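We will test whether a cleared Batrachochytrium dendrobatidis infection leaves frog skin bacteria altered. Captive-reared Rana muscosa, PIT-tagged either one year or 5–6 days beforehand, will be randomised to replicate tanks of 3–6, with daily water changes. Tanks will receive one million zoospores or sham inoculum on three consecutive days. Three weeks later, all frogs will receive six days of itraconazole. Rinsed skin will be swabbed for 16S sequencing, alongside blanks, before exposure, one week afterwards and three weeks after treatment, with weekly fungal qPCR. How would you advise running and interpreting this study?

Let's start with the clocks. A fresh PIT wound is a few millimetres across and should largely close in a week or two, so it could affect the baseline swab and early susceptibility. But the final swab comes roughly 50 days after exposure, and both tagging groups are randomised to both treatments. To create a false fungal effect, tagging would have to be both influential and badly unbalanced. It could modify a real effect, but a small puncture is probably minor beside an infection spread across the ventral skin. We can balance tagging history across tanks, record it and swab away from the wound.

Next, we compare fungal growth with removal. Daily water changes discard free zoospores, but attachment takes hours or less, and three doses of a million should infect this susceptible species. With a life cycle of roughly four to five days, the one-week swab captures only one or two generations, whereas treatment begins after four or five. A weak early bacterial shift therefore need not mean that little disturbance occurred.

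Finally, could six days of itraconazole leave survivors? That covers little more than one cycle, so clearance needs checking. However, the following three weeks allow roughly four more generations, which should usually expose a rebound in the weekly qPCR. The drug may itself alter the skin community, but sham frogs receive it too.

We should run the study essentially as planned, with tank as the treatment unit, separate equipment between tanks and, ideally, an extra 16S swab just before itraconazole. We then compare change from baseline between exposed and sham tanks, confirming infection followed by repeated negative qPCRs. A remaining difference supports an alteration lasting three weeks after drug-assisted clearance, though not necessarily a permanent one. An earlier difference that disappears supports recovery.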